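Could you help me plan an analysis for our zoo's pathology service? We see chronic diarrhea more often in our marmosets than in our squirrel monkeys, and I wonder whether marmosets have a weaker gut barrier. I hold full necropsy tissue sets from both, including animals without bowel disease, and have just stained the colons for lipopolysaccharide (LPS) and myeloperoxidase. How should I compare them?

Most people would first rank the species by stained area, but that can mislead. Healthy African green monkeys exceed healthy rhesus on both markers, rivaling some with chronic SIV, despite intact epithelium and almost no LPS in peripheral nodes.

Your species may or may not differ similarly, so establish each one's healthy baseline first. Calculate 100 × positive area / tissue area and compare sick animals with their own kind. Then measure the percentage of epithelial length damaged using claudin-3, and stain axillary nodes for LPS. Infer failure where increased staining, breaks and distant spread coincide.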